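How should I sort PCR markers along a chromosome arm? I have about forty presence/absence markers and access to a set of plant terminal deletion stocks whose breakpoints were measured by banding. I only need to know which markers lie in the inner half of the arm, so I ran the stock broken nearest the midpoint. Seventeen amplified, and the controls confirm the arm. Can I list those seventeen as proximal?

**Best answer:** The usual rule says that whatever a deletion stock retains lies proximal to its break. That fails if a piece from near the tip rejoined the broken end. Such a piece can be invisible by banding, and its markers amplify just like proximal ones in every DNA preparation.

Run your markers on at least two independent stocks with more distal breaks, one of them just beyond your boundary. A truly proximal marker must survive these smaller deletions too.

- If all the stocks are positive, call the marker proximal.
- If the midpoint stock is negative and the rest form a consistent series, call it distal.
- If the midpoint stock is positive but less deleted stocks are negative, suspect a retained fragment and place the marker from the other stocks.

Retest lone exceptions, and give a shared exception its own bin. Published breakpoints can also be out of order, so arrange the stocks to give the fewest conflicts. Your stock may well be a simple deletion, but rely on it alone only if dense genotyping has shown that.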